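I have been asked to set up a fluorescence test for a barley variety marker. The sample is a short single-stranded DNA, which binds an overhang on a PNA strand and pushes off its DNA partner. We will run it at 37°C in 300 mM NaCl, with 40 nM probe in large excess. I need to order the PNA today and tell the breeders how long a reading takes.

My habit would be a six-base toehold, since all-DNA exchange levels off there, near 10⁶ M⁻¹s⁻¹. Displacing DNA from PNA is much slower, however, and keeps gaining speed through ten bases, where it only approaches 10⁵ M⁻¹s⁻¹. I will order all ten.

Time to 90% signal is 2.3/(kR), where R is the probe concentration. That gives me ten minutes at best, or 32 at a cautious 3 × 10⁴ M⁻¹s⁻¹. These constants rest on few sequences, so I will follow pure marker for at least an hour before promising a time.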